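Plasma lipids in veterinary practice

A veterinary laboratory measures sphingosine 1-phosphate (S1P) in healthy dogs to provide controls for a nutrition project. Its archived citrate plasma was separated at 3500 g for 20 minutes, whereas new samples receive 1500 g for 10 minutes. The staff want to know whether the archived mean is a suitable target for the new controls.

Measured plasma S1P combines circulating lipid with whatever blood cells contribute during preparation. Moderate centrifugation can remove the large platelet share, but in human citrate blood, 20 minutes at 2000 g or more can raise S1P slightly, possibly from compacted erythrocytes. Harder therefore need not mean lower.

Count platelets under both procedures, since clearance varies unpredictably among laboratories. Only if both counts are low should the new controls tentatively be expected to read lower. Human findings are mixed and may not extend to dogs, so compare split canine samples before reusing the mean.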